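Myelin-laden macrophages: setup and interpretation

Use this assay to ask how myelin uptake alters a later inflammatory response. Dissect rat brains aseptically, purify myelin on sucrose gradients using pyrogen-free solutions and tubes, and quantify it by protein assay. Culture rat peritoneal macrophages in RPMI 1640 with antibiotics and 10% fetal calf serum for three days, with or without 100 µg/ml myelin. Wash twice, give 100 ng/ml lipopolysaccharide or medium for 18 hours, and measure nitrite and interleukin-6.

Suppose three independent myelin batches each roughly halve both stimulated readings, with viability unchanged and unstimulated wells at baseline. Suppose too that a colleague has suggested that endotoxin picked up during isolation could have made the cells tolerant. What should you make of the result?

Your colleague's mechanism is real, since days of exposure to endotoxin can blunt a later response without killing cells. Halving it would plausibly take something around 0.1–1 ng/ml, or roughly 1–10 ng per milligram of myelin protein, in each of three separate batches. Aseptically dissected brain handled with pyrogen-free materials offers no obvious source, and accidental contamination would tend to vary between batches. Any endotoxin in the serum or medium reaches the controls too. Your quiet unstimulated wells add only modest reassurance, because washing removes early cytokines and tolerant cells can be quiet. The clean preparation and consistent effect are the stronger arguments.

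Sucrose is the other reagent that travels with the myelin alone. Macrophages accumulate it in lysosomes, and prolonged exposure to tens of millimolar can vacuolate them. However, the usual water washes and pelleting after the gradient, followed by dilution into medium, should leave far less than a millimolar. It would matter only if you added the gradient fraction more or less directly.

The two washes before stimulation could also treat the cultures unequally, by dislodging laden cells or leaving myelin that binds lipopolysaccharide. You would need to lose about half the monolayer, which would be obvious under the microscope, or to sequester most of a generous 100 ng/ml challenge on a small residue. Neither is likely.

You should read this as myelin loading reducing the macrophages' nitric oxide and interleukin-6 responses to lipopolysaccharide by about half. Endotoxin tolerance is an unlikely explanation and does not warrant withholding that conclusion. If you want a direct answer for your colleague, assay interleukin-6 in medium sampled during the first day of loading, and test the batches for endotoxin with a spike-recovery control, since lipid can mask it. How myelin produces the suppression remains a separate question.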